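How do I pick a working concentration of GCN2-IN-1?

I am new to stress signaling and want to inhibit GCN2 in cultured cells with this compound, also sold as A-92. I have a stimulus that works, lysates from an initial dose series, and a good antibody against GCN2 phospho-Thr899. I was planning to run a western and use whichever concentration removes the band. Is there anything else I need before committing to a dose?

Best answer: Blot for phospho-eIF2α (Ser51), normalized to total eIF2α, and let that decide. A-92 can stop substrate phosphorylation with Thr899 largely intact, so your plan risks overdosing or discarding a working inhibitor.

Run vehicle and twofold steps, perhaps 1.25 to 20 µM, in both stressed and unstressed cells. Keep the lowest concentration that prevents the stress-induced increase without lifting the unstressed signal, since excess drug can provoke the response itself. Labs report differing outcomes, so verify that your chosen dose resembles GCN2 knockout or knockdown under the same stress.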